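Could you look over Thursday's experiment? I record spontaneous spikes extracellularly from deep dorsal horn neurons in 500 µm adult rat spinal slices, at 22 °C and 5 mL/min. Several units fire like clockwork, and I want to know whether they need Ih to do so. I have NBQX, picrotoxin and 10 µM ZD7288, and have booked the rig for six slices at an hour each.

Book about two and a half hours per slice. In tissue this thick and cool, ZD7288 can need 70–90 minutes to block Ih almost completely, so short recordings make dependent cells look resistant.

Record ten minutes of baseline, then apply 5 µM NBQX and 20 µM picrotoxin for 30 minutes, taking the last five as control. Add ZD7288 alongside them for 90 minutes and measure firing in the final five. Count units at or below 20% of control as inhibited. Analyze regular units, whose interval standard deviation divided by mean is below 0.5, separately.

That timing rests on little evidence, so try to voltage-clamp a few cells first at your depth, temperature and flow. Step from −60 to −130 mV for 1.5 seconds, take steady-state minus instantaneous current as I, and plot 1 − I(t)/I(baseline). Use the exposure at which block levels off near completion.

Run equally long vehicle controls and track waveforms. Prolonged ZD7288 has other targets, so silencing supports Ih dependence without proving it.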